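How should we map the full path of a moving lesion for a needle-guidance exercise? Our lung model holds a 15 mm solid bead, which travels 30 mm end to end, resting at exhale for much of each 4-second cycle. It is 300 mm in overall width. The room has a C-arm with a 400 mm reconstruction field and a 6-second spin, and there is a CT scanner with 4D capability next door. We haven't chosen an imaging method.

Best answer: Truncation is a common headache on C-arms, but your model fits comfortably inside the field.

I would pay more attention to the unequal time spent at different points on the path. Tomography needs to see a position from many directions, and one that is occupied for a moment supplies only a few. It tends to become a pale streak, while the resting position looks solid.

A single spin may therefore show a believable bead at exhale and little else. Trainees would then plan around a lesion that seems almost stationary.

On 6-second radiotherapy cone-beam CT, a 2 cm target with exhale-weighted motion matches the 4DCT maximum intensity projection (MIP) up to 10 mm amplitude from centre. By 15 mm it has abruptly collapsed to about 1.2 times its static volume, 40% of the MIP or less. The switch may depend on travel exceeding diameter. Yours is twice the diameter, but with another bead and machine this remains a suspicion.

Build your map from a 4DCT MIP, which should approach the swept volume of 7.1 cc. Before relying on the C-arm, step the amplitude from 5 to 15 mm in 2.5 mm increments, comparing each spin with a matching MIP under fixed contouring rules. A fall towards the bead's static 1.8 cc would mark where the spin stops showing the path.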